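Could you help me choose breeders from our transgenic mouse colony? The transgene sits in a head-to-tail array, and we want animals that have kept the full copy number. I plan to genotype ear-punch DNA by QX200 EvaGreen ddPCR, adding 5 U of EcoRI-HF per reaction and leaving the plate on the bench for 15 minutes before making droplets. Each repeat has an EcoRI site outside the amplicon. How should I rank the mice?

Confirm that EcoRI-HF cuts under your bench conditions before ranking anyone. It may, but HindIII-HF and BamHI-HF leave DNA largely intact in that setup, and linked copies count as one.

Incubate about 140 ng of mouse DNA in 22 µL of 1× supermix at your planned dose, time and temperature. Run a gel alongside uncut DNA and a digest in EcoRI-HF's own buffer. If your sample looks uncut, retest with 5.5 U of ScaI-HF, provided it cuts between copies and spares both amplicons. Once the smear matches the digested control, genotype the colony and choose breeders by copy number.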